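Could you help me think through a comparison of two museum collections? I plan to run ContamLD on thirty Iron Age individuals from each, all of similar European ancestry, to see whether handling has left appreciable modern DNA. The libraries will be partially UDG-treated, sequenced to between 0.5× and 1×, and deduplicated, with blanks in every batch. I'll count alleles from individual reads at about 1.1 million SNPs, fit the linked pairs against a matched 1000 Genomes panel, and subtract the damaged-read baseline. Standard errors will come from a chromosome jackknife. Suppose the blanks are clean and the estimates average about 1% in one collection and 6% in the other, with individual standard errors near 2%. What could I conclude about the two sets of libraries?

Let's follow the molecules. Modern DNA enters with the bone or during processing, and clean blanks argue against reagents. Partial UDG treatment removes internal damage but leaves terminal marks, so we keep a subset of recognisably ancient reads. Deduplication counts each molecule once, and foreign reads then weaken linkage between SNPs.

Could low coverage skew that signal? We lose many pairs, especially among damaged reads, but we lose them essentially regardless of whether their alleles agree. Because we count reads without calling diploid genotypes, this mainly adds noise. Any residual bias would have to differ by about five points between similarly sequenced collections of similar ancestry, which is implausible.

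At subtraction, we would lose any contaminant that had acquired damage. To erase the contrast, though, the cleaner collection's contaminant would need nearly Iron Age damage levels, which is unlikely from museum handling.

Each collection's mean has a standard error of roughly 0.4 points, and their difference about 0.5, somewhat more if specimens vary. We can conclude that the 6% libraries carry appreciably more contamination, while the 1% set has little on average. Handling is a plausible source, although poorer endogenous yield could magnify the same exposure. Individual estimates, at about ±4 points, are too loose for fine ranking.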